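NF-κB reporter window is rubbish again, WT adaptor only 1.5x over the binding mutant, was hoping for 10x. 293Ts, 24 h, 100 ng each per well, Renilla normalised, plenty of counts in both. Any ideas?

My first suspect is too much adaptor, since overexpressed adaptors can cluster and signal without their usual binding partner, letting the mutant catch up with a saturated wild type. Run one plate with 0, 1, 3, 10, 30 and 100 ng of each, topped up with empty vector. Include empty vector plus TNF (10 ng/ml, 6 h), and read firefly and Renilla separately.

1. If both constructs sit well above empty vector, the mutant is signalling. Use the dose with the widest gap and try harvesting at 16 h.
2. If empty vector is already high and TNF adds little, background is squeezing the window. Cut reporter to 10 to 20 ng per well in a 96-well plate, and use fresh, subconfluent cells.
3. If Renilla rises with wild type, normalisation is cancelling your signal. Use 2 to 5 ng of TK-Renilla, especially if yours is CMV-driven.
4. If TNF works but both constructs are low, wild type is underperforming. Blot both, sequence the plasmids and try moving the tag.

If the mutant stays active at low, matched expression, it may retain binding or pair with endogenous adaptor, so try a stronger mutation or knockout cells. If it only disrupts binding to an upstream receptor, overexpression bypasses that step, and you need to stimulate the receptor at low adaptor doses.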